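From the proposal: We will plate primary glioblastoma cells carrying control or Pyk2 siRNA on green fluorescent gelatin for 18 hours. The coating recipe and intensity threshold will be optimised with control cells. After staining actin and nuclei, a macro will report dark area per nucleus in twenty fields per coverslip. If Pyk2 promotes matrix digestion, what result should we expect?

Reviewer's comment: Unequal cell numbers are the obvious objection, but dividing by nuclei deals with that. My concern is that a thin film is qualified under one load and then trusted under another. Adhesion that suffices during setup can fail in use, leaving gaps that look like chemical destruction. Filtration membranes offer an example: a fresh molybdenum disulfide coating can peel away in water, probably through poor contact with its support, and the fading could be blamed on oxidation.

Here the film is gelatin, and the load comes from cells whose adhesion signalling you are changing. The macro would credit any stripped glass to proteases, so a real inhibition could appear as no change, or even an increase.

Pyk2 knockdown does make some primary glioblastoma lines fold and tear gelatin that withstands control cells, probably by raising their tension. Please inspect raw gelatin and actin images from every condition before thresholding. Working blind, outline sharp-edged gaps that adjoin bright, bunched or wrinkled gelatin, and exclude them and the folds from both the background estimate and the degradation mask. Count nuclei in the same scorable regions, and report torn area and the fraction of cells excluded separately. Only then should you expect less digestion to show as a lower score.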